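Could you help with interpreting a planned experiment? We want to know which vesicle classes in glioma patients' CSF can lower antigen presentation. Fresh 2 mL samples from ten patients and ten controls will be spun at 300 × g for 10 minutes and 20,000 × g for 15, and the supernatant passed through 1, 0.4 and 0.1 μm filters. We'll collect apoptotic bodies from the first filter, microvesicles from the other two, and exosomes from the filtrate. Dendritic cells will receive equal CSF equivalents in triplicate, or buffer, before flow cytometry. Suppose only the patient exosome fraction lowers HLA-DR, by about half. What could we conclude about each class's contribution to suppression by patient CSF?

It helps to follow each kind of vesicle through your tube. An apoptotic body, a micrometre or more across, mostly survives the 300 × g spin in suspension. It then meets 20,000 × g for 15 minutes and goes into the pellet. A large microvesicle does the same, since this is a standard spin for collecting microvesicles. Both have left the sample before you take the supernatant to the filters. Exosomes, some small microvesicles and soluble proteins carry on.

Your first filter will therefore receive almost no apoptotic bodies, and the other two only a depleted remnant of the microvesicles. Even if these classes were strongly suppressive in the patient, the dendritic cells would barely encounter them. Equal CSF equivalents cannot correct this, because they match starting volume and not recovery. Filters also sort imperfectly, trapping some vesicles and deforming others, but that is secondary to removing most of two classes beforehand.

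The positive fraction has its own ambiguity. Anything soluble passes through a 0.1 μm filter alongside the exosomes, including TGF-β, IL-10 and any dexamethasone the patients are receiving. These can lower HLA-DR, and could plausibly account for much of a twofold change.

You could conclude that patient CSF contains suppressive activity that survives the spin and passes a 0.1 μm filter. You could not conclude that apoptotic bodies and microvesicles are inactive, or that exosomes are the main contributor. I would collect apoptotic bodies at about 2,000 × g after removing cells, keep the 20,000 × g pellet as the microvesicle-enriched fraction, and separate the remaining small vesicles from soluble material by size exclusion. Confirm recovery, then test each fraction at equal CSF equivalents alongside cell-free unfractionated CSF and vesicle-depleted CSF.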